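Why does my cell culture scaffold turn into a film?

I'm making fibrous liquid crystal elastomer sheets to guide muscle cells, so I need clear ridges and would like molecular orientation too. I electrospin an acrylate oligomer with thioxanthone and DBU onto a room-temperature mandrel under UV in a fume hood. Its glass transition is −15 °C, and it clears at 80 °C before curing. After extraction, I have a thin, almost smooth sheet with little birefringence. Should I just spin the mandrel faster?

The telling detail is that you are curing in air nearly 40 degrees above the glass transition. Your fibers stay soft when the solvent leaves, and oxygen delays the crosslinking that would set them. Faster winding may stretch them, but they can still relax and run together afterward.

Try heating the mandrel first. Cooling is the natural instinct, yet moderate warmth can preserve both ridges and orientation, seemingly because the gain in cure speed exceeds the gain in flow.

1. Use an infrared lamp to bring the surface to about 50 °C, comfortably under your clearing point. Keep the surrounding air near 26 °C.

2. Deliver 0.4 W/cm² at 365 nm, with the surface moving at around 8 m/s.

3. Load 8–16% thioxanthone and 12–20% DBU on oligomer mass, starting from roughly 0.3 g/mL oligomer in chloroform.

4. If the solution spins poorly, branch short diacrylates with a tetrathiol, as lengthening them costs you reactive ends. Keep R, twice the moles of tetrathiol divided by the moles of diacrylate oligomer, under 0.5.

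5. Estimate crosslink density as (4 − 3R)/(2Mn + RM), with Mn the precursor molar mass and M that of the tetrathiol. Adjust precursor length to start near 0.001 mol/g, since sparse networks hold little orientation.

6. Make one sheet with the heater on and one with it off. Extract both in dichloromethane before using electron microscopy for the ridges and polarized microscopy for orientation. Passing one check does not imply passing the other.

7. Verify the better sheet by X-ray scattering and by heating and cooling it without a load.

Don't skip the unheated sheet. The case for warming is qualitative and comes from a single chemistry, so your best temperature may differ. Also check the extracted, dried scaffolds for cytotoxicity before seeding, because these initiator loadings are high.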